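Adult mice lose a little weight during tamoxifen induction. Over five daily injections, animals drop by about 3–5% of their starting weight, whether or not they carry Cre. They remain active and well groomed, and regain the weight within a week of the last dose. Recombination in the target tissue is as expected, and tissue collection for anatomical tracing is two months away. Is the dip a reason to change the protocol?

No, I'd keep the protocol as it is. A temporary 3–5% dip is common during tamoxifen dosing, largely because mice eat less for a few days. It happens regardless of Cre, which points to the treatment rather than recombination, and your animals stay well and recover promptly. Two months is ample recovery time for anatomical tracing, whereas lowering the dose could cost you labelled cells.

Carry on weighing daily during injections, at about the same time of day, and check again a week later. Moistened chow or diet gel on the cage floor can soften the dip, especially if introduced a couple of days beforehand so that it is familiar. Alternating injection sides and letting the oil reach room temperature also help with comfort. Give any comparison groups the same regimen.

I'd only reconsider if an animal's loss approached 10%, continued for several days after the last dose, or came with hunching, lethargy or a swollen abdomen. In that case, pause any remaining doses and speak to the veterinary staff, following your approved limits. Otherwise, note the dip as an expected effect in your records and go ahead with the next cohort.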